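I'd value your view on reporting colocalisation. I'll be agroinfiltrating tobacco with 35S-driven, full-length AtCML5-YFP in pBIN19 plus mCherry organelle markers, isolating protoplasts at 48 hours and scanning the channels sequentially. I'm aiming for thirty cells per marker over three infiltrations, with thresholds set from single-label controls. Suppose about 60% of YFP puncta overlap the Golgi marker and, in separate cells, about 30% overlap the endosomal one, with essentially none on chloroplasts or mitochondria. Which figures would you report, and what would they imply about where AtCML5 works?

I'd report the figures separately: about 60% of AtCML5-YFP puncta overlap the Golgi marker, about 30% overlap the endosomal marker, and essentially none overlap chloroplasts or mitochondria. That points to an endomembrane protein found mainly at the Golgi, with a smaller endosome-associated pool.

I wouldn't add them to make 90%, because they come from different cells and some puncta could overlap both markers. In plants, the trans-Golgi network doubles as the early endosome and often sits right beside a Golgi stack. I'd calculate the percentage per cell, show the three infiltration means with their spread, and state the overlap criterion. Counting objects suits a punctate signal better than a whole-cell Pearson coefficient does.

Could that much overlap be chance, given how the vacuole squeezes the cytoplasm into a thin layer? The markers would have to cover a large share of that layer, and Golgi stacks and endosomes are small and scattered. Your mitochondria are also a useful comparison, since they are similarly sized, share that space and show essentially no overlap. Sequential scanning and your single-label controls take care of bleed-through, so I'd trust the association.

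I'd describe it as the localisation of the 35S-expressed fusion in tobacco protoplasts. Since AtCML5 is calmodulin-like, the natural working hypothesis is that it senses calcium at Golgi and endosomal membranes, perhaps in vesicle trafficking.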